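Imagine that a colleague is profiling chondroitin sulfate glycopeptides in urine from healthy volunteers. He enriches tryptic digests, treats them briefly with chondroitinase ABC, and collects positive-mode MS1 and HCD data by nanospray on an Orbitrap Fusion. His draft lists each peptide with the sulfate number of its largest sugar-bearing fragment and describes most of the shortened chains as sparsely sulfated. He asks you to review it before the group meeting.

The draft would present sulfate removed inside the instrument as a feature of healthy urine. HCD causes extensive sulfate loss, so even the largest fragment can fall well short of its parent's count.

His existing files are still useful. Trimmed glycopeptides of 6 to 18 sugars undergo limited loss in this source, and their precursors can carry about one sulfate per GalNAc. He should retain the HCD peptide identifications and redo the counts from MS1.

For each precursor, he needs a match within 10 ppm to the peptide plus 993.2809 + 379.1115k + 79.9568s Da. Here k is the number of disaccharides added to the hexasaccharide, and s is the sulfate count. Any phosphate comes off s, with phosphorylated xylose revealed by a fragment 212.0086 Da above the bare peptide.

Next he should superimpose traces of precursors one sulfate apart. A lighter form that is minor or elutes elsewhere lets the count stand, while a prominent coeluting one calls for a softer-source rerun. Until that is settled, he should present the precursor counts as minimums.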